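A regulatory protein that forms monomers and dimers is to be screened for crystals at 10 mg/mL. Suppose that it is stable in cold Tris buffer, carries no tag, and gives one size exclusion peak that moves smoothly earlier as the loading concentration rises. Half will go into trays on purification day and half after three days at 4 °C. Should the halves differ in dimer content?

Storing forms that can turn into each other invites drift, because an unfinished reaction continues in the tube. When monomer and dimer exchange over days, refrigeration can turn a minor dimer peak into the major one. It then pays to age some protein and separate it just before screening, as only one fresh pool may crystallize.

That requires slow exchange, which shows itself as resolved peaks. A single peak that moves with concentration instead indicates molecules swapping partners many times during the run. This population settles long before three days have passed, and the column cannot isolate either form.

Expect the same dimer content in both halves at the same concentration and temperature. Pool the one peak, concentrate it to 10 mg/mL, and set the trays as planned.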